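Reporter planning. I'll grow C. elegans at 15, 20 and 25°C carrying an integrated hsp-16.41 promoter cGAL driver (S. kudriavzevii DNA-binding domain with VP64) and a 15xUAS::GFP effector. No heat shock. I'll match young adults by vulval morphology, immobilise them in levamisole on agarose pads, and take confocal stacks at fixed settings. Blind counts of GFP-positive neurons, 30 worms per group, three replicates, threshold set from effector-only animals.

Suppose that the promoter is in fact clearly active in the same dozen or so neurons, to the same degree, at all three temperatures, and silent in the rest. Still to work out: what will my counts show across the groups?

If promoter activity is equal, I need to ask what else temperature changes between the promoter and a counted cell. My first thought is the driver, since conventional Gal4 from S. cerevisiae performs poorly in cool worms, which could make neurons disappear at 15°C and mimic heat induction. But this DNA-binding domain comes from the cold-tolerant S. kudriavzevii, and cGAL uses it because it works well across 15 to 25°C. Some brightness difference could remain, but a clearly active promoter amplified through VP64 and 15 UAS sites should put cells well above background. Output would probably have to fall severalfold before I lost many.

Next I wonder whether the comparison with effector-only worms cancels everything else. It accounts for autofluorescence and effector leak, both of which may vary with temperature, but it doesn't account for GFP accumulation. Worms at 15°C take roughly twice as long to reach the same stage as those at 25°C, although slower synthesis partly offsets that. These differences would matter for intensity, but should barely affect a count of clearly positive cells.

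Could mounting stress switch on additional neurons? The worm would have to make cGAL, then make and mature GFP, which takes much longer than a promptly acquired stack.

So I expect about a dozen GFP-positive neurons per worm, in the same positions, at 15, 20 and 25°C, with a little scatter from dim or overlapping cells and no meaningful temperature trend. Brightness may differ somewhat, but the counts should correctly report the unchanged pattern.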